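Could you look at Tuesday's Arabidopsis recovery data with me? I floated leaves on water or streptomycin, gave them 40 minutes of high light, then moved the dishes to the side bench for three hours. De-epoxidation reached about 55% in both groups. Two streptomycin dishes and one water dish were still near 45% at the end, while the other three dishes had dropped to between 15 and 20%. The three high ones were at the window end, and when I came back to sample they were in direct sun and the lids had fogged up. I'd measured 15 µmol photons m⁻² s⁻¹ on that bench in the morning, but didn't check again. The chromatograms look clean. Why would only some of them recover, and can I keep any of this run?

The sun is almost certainly why. Direct sun through a window can deliver hundreds of µmol photons m⁻² s⁻¹, enough to keep violaxanthin de-epoxidase active, and the fogged lids suggest those dishes warmed up too. All three window dishes stayed high, including a water control, so position explains the split better than streptomycin does.

You can keep the 55% values, since those came before the move. The three shaded dishes are usable as preliminary recovery data, but if you had three dishes per treatment, that leaves two water and one streptomycin. That suggests recovery can occur in both, but can't establish a treatment effect. Exclude the window dishes from that comparison and record why. Their light dose is unknown, so you can't correct for it.

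Repeat the recovery away from windows, under a lamp giving 15 to 20 µmol at growth temperature. Use at least four dishes per treatment, place them in water and streptomycin pairs, and check light and temperature at the start, middle and end. Freeze samples at 0, 30, 60 and 180 minutes, because a single late point could hide a difference in rate. If you have a fluorometer, follow Fv/Fm too. After mild stress, streptomycin can slow epoxidation even when Fv/Fm matches the controls, possibly through blocked PSII repair, so replicate enough to resolve about ten percentage points of de-epoxidation. Check uptake on spare leaves given much harsher light, where streptomycin should prevent Fv/Fm recovery.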